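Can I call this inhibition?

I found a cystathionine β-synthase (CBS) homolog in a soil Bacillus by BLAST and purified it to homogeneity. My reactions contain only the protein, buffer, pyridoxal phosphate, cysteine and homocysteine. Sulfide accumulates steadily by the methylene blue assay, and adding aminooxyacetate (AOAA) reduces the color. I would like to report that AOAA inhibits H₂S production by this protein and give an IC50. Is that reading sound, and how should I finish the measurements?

Best answer: Your tubes hold one purified enzyme and no O-acetylserine, which makes the straightforward reading the right one.

CBS hits cause trouble in living bacteria because many are really CysK or CysM. These combine O-acetylserine with sulfide made by other enzymes, so AOAA can raise a culture's H₂S, apparently by stopping that consumption. Your mixture has neither the substrate for that reaction nor a second producer. Less sulfide therefore means less production, and you can run an ordinary inhibition curve.

1. Find an enzyme concentration and reaction time over which sulfide accumulates linearly. Use sealed vials with equal headspace.

2. Prepare about eight to ten AOAA concentrations spanning little to nearly complete inhibition, plus a vehicle control. Preincubate them all with enzyme for the same time and with the same amount of pyridoxal phosphate.

3. Start the reactions with substrates. Run matching blanks without enzyme, because cysteine and free cofactor can release some sulfide on their own.

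4. Trap the sulfide with zinc acetate, develop the color, and read it near 670 nm against fresh standards. Include standards containing your highest AOAA concentration to check for interference.

5. Subtract the blanks and calculate remaining activity as the treated rate divided by the vehicle rate.

6. Fit activity = 1 ÷ [1 + (concentration ÷ IC50)^h], where h is the Hill slope. Repeat on separate days and give a confidence interval.

Report the substrate concentrations, cofactor concentration and preincubation time, since the IC50 depends on them. You can then state that AOAA inhibits H₂S production by this protein under those conditions. What the protein does inside the bacterium is a separate question, and your claim does not depend on it.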